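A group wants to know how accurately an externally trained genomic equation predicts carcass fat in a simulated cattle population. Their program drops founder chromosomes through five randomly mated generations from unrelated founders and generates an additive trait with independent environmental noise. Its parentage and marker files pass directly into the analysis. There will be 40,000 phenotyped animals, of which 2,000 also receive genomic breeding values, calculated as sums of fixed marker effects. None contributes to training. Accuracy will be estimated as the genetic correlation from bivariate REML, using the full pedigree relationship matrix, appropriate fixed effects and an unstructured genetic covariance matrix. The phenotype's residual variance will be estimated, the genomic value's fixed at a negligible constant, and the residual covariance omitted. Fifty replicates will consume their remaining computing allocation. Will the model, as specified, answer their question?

The quantity the group wants is the correlation between the genomic prediction and the true breeding value. Their model estimates the correlation between the additive genetic parts of two traits. These coincide if the prediction is wholly additive genetic, so the nearly zero residual is the assumption I care about most.

A sum of fixed marker effects is additive by construction. Each animal's value equals its parents' average plus a Mendelian sampling term, with no environmental contribution. Errors in the estimated marker effects make the equation less accurate, but they are inherited along with the alleles. They therefore belong in its genetic variance, where they properly lower the correlation.

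Could anything in the files violate that inheritance? With real cattle, wrong parents, swapped samples or genotyping errors would create discrepancies that a model without a residual must absorb as genetic variance, distorting the estimate. Here parentage and markers come straight from the simulation. Realised relationships will scatter around pedigree expectations, but with unrelated founders and random mating, the pedigree matrix gives the right expected covariance. That scatter should mainly add variation between replicates.

Only 2,000 of the 40,000 animals have predictions, yet nothing described selects them on merit, and REML accommodates the missing records while using relatives' phenotypes. The smaller number limits precision, which fifty replicates will help. Omitting the residual covariance is also sound. The environmental noise is independent, and none of these animals entered training, so their noise cannot have leaked into the marker effects. Fixing the residual at a tiny positive value simply keeps the equations solvable, whereas estimating it would spend computing time on a parameter known to lie at its boundary.

I am confident that the model answers their question for this simulated population, within sampling error. They should run the fifty replicates as specified and report the mean genetic correlation with its standard error across replicates.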